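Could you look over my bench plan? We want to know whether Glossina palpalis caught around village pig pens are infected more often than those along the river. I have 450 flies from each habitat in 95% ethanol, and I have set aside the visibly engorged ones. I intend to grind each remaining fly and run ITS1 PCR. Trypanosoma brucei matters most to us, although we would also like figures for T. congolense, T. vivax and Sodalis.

A trypanosome band arises either from an infection or from parasites the fly has merely swallowed. Swallowed DNA reportedly stays detectable for up to eight days in the abdomen, so even your flat, hungry flies may carry it. In heads it lasts only about 24 hours. If the pigs are often infected, grinding whole flies could produce a habitat difference from diet alone.

Cut off each head with the proboscis attached, changing blades between flies, and store the bodies. Freeze the head in liquid nitrogen, crush it, purify on a column and elute in about 60 µL. Run ITS1 PCR for your three trypanosomes and haemolysin gene PCR for Sodalis, checking negatives with a tsetse PCR.

Do not add the abdomen for the sake of T. brucei. Several percent of heads can be positive, although dissection usually finds infected glands in under 1% of flies.

Compare habitats on head positivity, noting that it misses midgut-only infections and does not prove transmissibility. The clearance evidence is preliminary, so test some matching abdomens if you can.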